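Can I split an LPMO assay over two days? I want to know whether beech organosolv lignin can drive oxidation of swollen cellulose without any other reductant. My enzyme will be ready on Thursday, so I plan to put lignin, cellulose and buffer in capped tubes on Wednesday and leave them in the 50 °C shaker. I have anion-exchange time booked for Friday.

Weigh the lignin on Wednesday, but leave it dry. On Thursday, mix it with cellulose, buffer and enzyme in one sitting, without washing it first. Although dissolved phenolics probably carry the electrons, a warm day with cellulose before the enzyme arrives can cut the oxidized sugar yield, even in capped tubes. You could wrongly dismiss a useful donor.

Support for this is limited, and labs disagree. Before adopting a two-day schedule, compare replicate held and fresh tubes at equal reaction times, and require about as much blank-corrected product from the held ones.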